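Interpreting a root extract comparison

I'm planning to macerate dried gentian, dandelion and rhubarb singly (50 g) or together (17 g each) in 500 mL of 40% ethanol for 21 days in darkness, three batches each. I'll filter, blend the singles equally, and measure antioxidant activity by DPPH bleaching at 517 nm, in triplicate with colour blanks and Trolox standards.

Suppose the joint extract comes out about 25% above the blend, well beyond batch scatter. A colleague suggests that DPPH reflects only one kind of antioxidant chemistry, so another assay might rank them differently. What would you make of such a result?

I would conclude that macerating the roots together gives an extract with about 25% more DPPH-scavenging activity than macerating them separately and blending.

The comparison is fair. Both preparations contain the same roots in the same proportions, with the same solvent and extraction time. The joint batches have 51 g of root against 50 g, which accounts for only about 2%. Colour blanks deal with the pigments, and independent batches show that the gap is reproducible.

Your colleague is right that assays weight compounds differently, and that would matter if you claimed greater antioxidant activity of every kind, or a benefit in the body. Here, both extracts face the same reaction, and a different ranking in another assay would not undo the difference in this one.

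Since the blend also contains all three roots, the gain points to something happening during maceration, such as better extraction or preservation of reactive compounds. Report it as higher DPPH activity from joint maceration, in Trolox equivalents per mL, with the scatter across the three batches.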